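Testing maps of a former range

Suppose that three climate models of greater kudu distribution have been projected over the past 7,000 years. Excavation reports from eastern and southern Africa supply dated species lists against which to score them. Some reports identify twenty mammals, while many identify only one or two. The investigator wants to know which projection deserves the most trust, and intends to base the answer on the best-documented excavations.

A quick analysis would mistake higher sensitivity at these excavations for greater skill, or lower AUC for failure. Both can result from testing different places. Species-rich sites, with or without kudu, may cluster in predicted-suitable country. Keeping only those sites removes correctly predicted absences as well as missed presences. Sensitivity and precision then tend to rise, while specificity, AUC and the true skill statistic (TSS, sensitivity plus specificity minus one) can decline.

Support for this pattern is still slender, so examine your own sites. Fix thresholds from modern records and match fossils to every time slice their dates overlap. Within presences and absences separately, compare how often rich and poor sites are predicted suitable. If rich absences are predicted suitable more often, specificity must drop.

Next, score everything and raise the required richness one species at a time to five or ten, stopping when either class runs short. Report counts and prevalence. At each level, rank the models by sensitivity, F2 and Sørensen, checking overprediction against modern fit, fossil TSS and AUC, and a map with kudu everywhere. The purpose of filtering is to learn whether that ranking persists.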